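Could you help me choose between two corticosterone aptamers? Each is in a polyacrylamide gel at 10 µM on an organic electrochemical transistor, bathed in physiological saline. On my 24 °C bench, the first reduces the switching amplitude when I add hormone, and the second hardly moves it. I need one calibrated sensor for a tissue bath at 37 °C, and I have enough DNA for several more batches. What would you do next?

These signals evidently reflect capacitance changes from refolding, which lets neutral hormones register in dilute, salty gels. Refolding appears to depend on temperature, so a response can disappear or invert while binding persists. Your bench ranking may therefore fail in the bath.

Run both aptamers in triplicate, with nonspecific DNA controls, at 21, 25, 35 and 37 °C. Titrate from a settled baseline at each, recording amplitude minus baseline, sign included. Choose whichever responds strongly in one direction near 37 °C, and calibrate there. Evidence is sparse, so only your measurements can establish either aptamer's polarity.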